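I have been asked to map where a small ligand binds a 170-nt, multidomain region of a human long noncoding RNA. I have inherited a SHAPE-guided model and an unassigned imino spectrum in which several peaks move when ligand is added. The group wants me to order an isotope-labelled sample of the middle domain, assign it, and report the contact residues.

These peaks come from G and U imino protons protected from exchange, mostly by pairing, so they report whichever fold forms in the tube. If my excised domain pairs differently, I will map an artefact. The model cannot guarantee its ends: leftover strands can find new partners, and an apparently unpaired terminal nucleotide may stabilise a distant hairpin.

So unlabelled fragments come first. I'll shorten both ends in 10-nt steps and compare each with the parent in identical conditions. I want no new peaks and no loss of core peaks, meaning parent signals that any shorter fragment retains.

I mustn't stop at a bad spectrum, because cutting further may remove the offending strand. I'll cross the primers for shorter, lopsided fragments. Between neighbours that switch from extra peaks to missing ones, I'll make every single-nucleotide length, then try the other end. Such sensitivity is thinly documented, so that series is my check.

The shortest match gets labelled only after its imino NOESY overlays the parent's and the ligand shifts the same peaks.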